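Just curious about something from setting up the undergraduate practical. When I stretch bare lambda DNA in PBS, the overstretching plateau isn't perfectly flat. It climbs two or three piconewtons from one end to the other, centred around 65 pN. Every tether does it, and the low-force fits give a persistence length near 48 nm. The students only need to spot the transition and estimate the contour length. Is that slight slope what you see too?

Yes, that slope is normal. The overstretching plateau of torsionally unconstrained lambda DNA typically rises by a few piconewtons, and a midpoint of 65 pN with a persistence length of 48 nm is just what you'd expect in PBS. The transition is highly cooperative, but not perfectly so, and AT-rich regions give way at slightly lower forces than GC-rich ones.

For the practical, have the students mark the transition where the steep rise suddenly flattens. They should get a contour length near 16.5 µm from a worm-like chain fit below about 10 pN, or simply by reading the extension at around 30 pN. The plateau ends near 28 µm, about 1.7 times that length.

It's worth warning them that the return curve may dip below the outward one, because peeled strands take time to reanneal.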